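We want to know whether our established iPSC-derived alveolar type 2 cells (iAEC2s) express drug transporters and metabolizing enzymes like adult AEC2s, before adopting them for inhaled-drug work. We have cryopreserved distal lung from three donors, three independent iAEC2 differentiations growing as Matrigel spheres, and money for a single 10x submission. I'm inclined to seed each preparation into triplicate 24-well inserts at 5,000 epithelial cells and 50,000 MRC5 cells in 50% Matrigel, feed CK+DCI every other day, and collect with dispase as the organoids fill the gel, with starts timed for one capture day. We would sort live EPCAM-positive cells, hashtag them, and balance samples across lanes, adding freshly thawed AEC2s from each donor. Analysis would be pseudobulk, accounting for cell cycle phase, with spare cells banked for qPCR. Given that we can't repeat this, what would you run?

Your replication, hashtagging and pseudobulk analysis suit the question. Dispase and sorting can induce stress transcripts, and thawing adds its own, but these are unlikely to recreate a whole drug-handling programme. EPCAM sorting will remove the fibroblasts, and airway cells can be excluded by their markers. Dropout will limit what you can say about scarce transporters, which your banked cells can address.

The larger risk is in the medium. CK+DCI maintains alveolar identity, but its dexamethasone also regulates drug-handling genes, plausibly including CYP3A5 and ABCB1, while the cAMP, IBMX and CHIR act on pathways that can alter others. Cultured adult cells and iAEC2s could therefore agree because both are being induced. Fresh cells would reveal a discrepancy, but could not tell you whether the medium caused it. That matters especially if you will test inhaled steroids. I am confident some genes will respond, though much less sure which ones or how strongly.

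The MRC5 cells also do more than support growth. Adult AEC2s probably need them in this medium, but your iAEC2s already grow without them, and fibroblast signals could shift them away from AEC2 identity. Sorting would not undo that, so you might spend your only submission characterizing a model you never intended to adopt. Keeping them feeder-free makes the two cultures less closely matched, but fresh adult cells are the benchmark that matters.

I would run twelve hashtagged samples: the three freshly thawed donors, the same donors cultured as you propose, the three iAEC2 differentiations in their established feeder-free format, and sister wells of those differentiations with dexamethasone omitted for the final 48 hours. Withdrawal may itself reduce maturity, so read those samples alongside their surfactant genes. Judge adoption by how the standard iAEC2s compare with fresh AEC2s, and treat any match that disappears on withdrawal as dependent on continued steroid exposure.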